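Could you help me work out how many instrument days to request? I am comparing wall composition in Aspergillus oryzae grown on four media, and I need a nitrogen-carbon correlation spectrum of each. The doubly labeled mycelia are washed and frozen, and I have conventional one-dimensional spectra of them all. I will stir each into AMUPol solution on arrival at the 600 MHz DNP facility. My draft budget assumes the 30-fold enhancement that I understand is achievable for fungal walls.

That budget could be about 900 times too small. A 30-fold gain applies to mycelium ground in the radical solution. Stirred mycelium may gain nothing at any mixing time, apparently because the radical does not penetrate the wall, and averaging time goes as 1/ε².

Request a pilot session first.

1. For each culture, grind about 5 mg of moist mycelium for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Do not trim this step to save time.
2. Spin about 3 mg in a 3.2 mm sapphire rotor at roughly 100 K.
3. Determine ε, the microwave on/off intensity ratio, and the buildup time at 99–105 ppm. Look for about 30 and 3–5 seconds, though these benchmarks rest on limited evidence.
4. Regrind any sample whose wall lags well behind its solvent. If both are unenhanced, have the radical and microwaves checked.
5. Run a short correlation spectrum and calculate the required time as pilot time × (desired signal-to-noise/pilot signal-to-noise)².

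Add the four times together, allow for cooling and sample changes, and request that total.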